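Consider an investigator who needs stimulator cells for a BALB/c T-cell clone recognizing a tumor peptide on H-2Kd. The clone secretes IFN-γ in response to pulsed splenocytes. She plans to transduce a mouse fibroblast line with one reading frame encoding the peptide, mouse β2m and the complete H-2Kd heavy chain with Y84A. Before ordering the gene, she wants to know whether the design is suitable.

All three extracellular domains of this heavy chain come from the mouse, as does its β2m partner. The molecule is therefore a conventional murine single-chain trimer. Species composition matters because a hybrid with the HLA-A2 groove and H-2Kb α3 can lose all stimulatory activity when assembled with mouse β2m and either Y84A or a disulfide trap. Human β2m, native Y84 and H74L are the preferred starting point for that hybrid, but there is no reason to import them into H-2Kd.

She should order the gene as planned. Its leader is followed by the peptide, a 15-residue glycine-serine linker, mature mouse β2m, a 20-residue linker and the anchored heavy chain. Y84A serves its normal purpose of opening the end of the groove for the linker.

Routine validation then applies. She confirms surface expression and measures cytokine release against the new line, a matched line bearing an unrelated peptide, and pulsed cells. A specific response qualifies the stimulators, although it reveals nothing about how tumors process the source protein.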